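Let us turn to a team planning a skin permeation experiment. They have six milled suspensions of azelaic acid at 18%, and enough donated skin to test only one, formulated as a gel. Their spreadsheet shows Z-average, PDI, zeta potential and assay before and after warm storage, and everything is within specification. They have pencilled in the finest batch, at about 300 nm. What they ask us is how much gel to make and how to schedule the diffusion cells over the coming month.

Notice that this is a concentrated, finely milled drug with appreciable water solubility, and nobody has looked at it. Fine particles dissolve preferentially and feed larger crystals, faster when warm. Sparse needles escape light scattering, zeta potential concerns aggregation, and assay counts needles as perfectly good drug. Their favourite may be the likeliest to fail, and they could spend their skin measuring delivery from a partly recrystallised product.

So microscopy goes first on the schedule. Inspect fresh, redispersed, undiluted samples at 200× and 500×, covering a fixed number of fields on slides kept wet. Any batch with needles over 2 µm is out at once. Store the remainder sealed for ten days at room temperature and 40 °C, and inspect again. Size them alongside, using drug-saturated diluent filtered at 0.1 µm, but let needles overrule the numbers.

Choose a clean batch and confirm it on independent preparations. If there is none, mill more gently and add steric polymer. Then examine the gel itself, because a passing suspension proves nothing about it. Only then should you scale up and book the cells.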